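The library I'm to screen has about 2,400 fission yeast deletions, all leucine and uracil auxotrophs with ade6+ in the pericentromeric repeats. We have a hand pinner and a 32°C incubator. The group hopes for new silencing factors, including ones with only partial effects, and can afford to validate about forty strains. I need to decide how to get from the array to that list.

My instinct is to collect whites and pinks. But I'd be searching thousands of genotypes for slight changes in a downstream trait. Few unrelated faults may be able to imitate a complete loss of function, while many could imitate a partial one, so impostors would gather just where I hope to find something new.

For me the downstream trait is red pigment. It seems probable, though unproven, that many deletions change it without any effect on silencing. I could spend most of my forty places on those and leave real partial mutants in the freezer.

Reasoning alone doesn't tell me which readout is cleaner, but for this reporter the limited evidence favours growth without adenine. It ties with colour on strong defects and gives about four times the share of known silencing genes among intermediates.

I'll pour PMG with leucine and uracil but no adenine, and pin in quadruplicate with wild type, clr4Δ and sir2Δ. A plate with adenine will flag sick strains. After about five days, or whenever sir2Δ is clearly ahead of wild type, I'll score 1 for strong growth, 2 for intermediate, 3 for just above wild type and 4 for wild type. The list is all the 1s and 2s. I won't strike off a strain for being red, or fill spare places with pinks.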